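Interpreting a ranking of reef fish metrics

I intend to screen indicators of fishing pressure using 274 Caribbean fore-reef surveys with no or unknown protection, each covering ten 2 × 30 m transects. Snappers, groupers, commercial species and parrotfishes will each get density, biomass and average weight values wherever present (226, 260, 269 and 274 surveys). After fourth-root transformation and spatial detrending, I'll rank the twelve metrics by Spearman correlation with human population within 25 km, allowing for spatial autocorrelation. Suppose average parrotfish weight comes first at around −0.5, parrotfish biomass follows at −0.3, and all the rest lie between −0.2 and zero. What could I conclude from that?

Fishing removes large individuals first, so average weight can fall while numbers hold up. Biomass combines size with a noisier count, and should then respond less clearly. Parrotfishes are also common enough to give a good size estimate, whereas snappers and groupers are patchy on 600 m² of transect and may already be depleted across most unprotected reefs. Your ordering fits that biology.

The groups do use different surveys, and dropping absences could weaken a correlation if those absences mark the most heavily fished sites. However, the commercial group loses only 5 of 274 surveys and groupers lose 14. Even if every omitted survey came from the most populated sites, restoring them would move a correlation of −0.2 to roughly −0.25 and −0.3, respectively. Snappers lose 48, so they have more room to move, but to rival −0.5 they would need to start near −0.2 and have nearly all their absences at the very highest populations. That is unlikely for patchy, schooling fish that transects often miss by chance. Average weight is undefined where a group is absent, and the three parrotfish metrics share all 274 surveys. The omissions could shuffle the lower places, but are very unlikely to determine the winner.

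A correlation of −0.5 is substantial with this many surveys, although spatial dependence reduces the effective sample size. Differences among the metrics between −0.2 and zero deserve little weight, and those weak values do not imply that the groups are unaffected by fishing.

You could conclude that average parrotfish weight is the best of these twelve candidate indicators on such reefs, with smaller fish where more people live nearby, and that biomass is a weaker second. This is consistent with size-selective fishing, with human population serving as a proxy for fishing pressure.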